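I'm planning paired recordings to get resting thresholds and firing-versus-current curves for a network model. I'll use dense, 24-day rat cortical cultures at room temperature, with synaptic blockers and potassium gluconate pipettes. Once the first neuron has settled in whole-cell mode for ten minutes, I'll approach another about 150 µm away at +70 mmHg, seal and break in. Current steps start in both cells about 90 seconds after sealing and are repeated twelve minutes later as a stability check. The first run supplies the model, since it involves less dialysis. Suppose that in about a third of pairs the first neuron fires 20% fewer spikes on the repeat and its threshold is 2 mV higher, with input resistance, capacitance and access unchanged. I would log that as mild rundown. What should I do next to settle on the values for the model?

Unchanged access, capacitance and input resistance argue against a failing recording, and your blockers make shifting network input unlikely. Dialysis could still alter sodium channels without affecting those measures, so rundown is possible. But that label assumes the first run captured the resting state, and two measurements cannot tell you which one was disturbed.

What happens to the first neuron just before that run? You bring a pipette containing well over 100 mM potassium into its neighborhood at +70 mmHg, expelling solution until you release the pressure. Dilution over 150 µm helps the soma, but in a dense, 24-day culture its dendrites and axon may pass directly beneath the tip. Potassium depolarizes them regardless of synaptic blockers and can make the cell fire. Differences in branching, flow and approach time could explain why only a third of pairs are affected.

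The potassium itself should largely clear within 90 seconds. However, calcium entry and channel modulation can change excitability for minutes, particularly at room temperature, without changing passive properties. If the approach temporarily lowered threshold, your repeat would show recovery, and you would be building the model from artificially excitable cells. A 2 mV error could matter considerably in a recurrent network. The second neuron offers no clean comparison, since it sat directly in the stream.

I cannot tell from these numbers which explanation is right, but they make different predictions. With rundown, a measurement before the approach should be at least as excitable as your present first run. With a temporary disturbance, it should resemble the late repeat, with excitability peaking in between.

I would therefore hold off on both the rundown label and the model values. In the next dozen or so pairs, run the steps in the settled first neuron before the second pipette comes near, record its voltage throughout the approach, and keep both later runs. Use those pre-approach curves for the model, and admit the 90-second values from either cell only if the comparison shows that the approach leaves excitability unchanged.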